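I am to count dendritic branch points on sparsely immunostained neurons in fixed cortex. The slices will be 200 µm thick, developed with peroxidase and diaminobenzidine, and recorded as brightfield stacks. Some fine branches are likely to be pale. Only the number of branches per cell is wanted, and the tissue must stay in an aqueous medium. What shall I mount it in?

Shrinkage is the first thing anyone would mention, but it alters lengths, and I am only counting branches.

Any index-matching medium will put a small amount of label amid a huge amount of solute, where weak interactions can have large consequences. RIMS, the usual choice, is 80–88% iohexol, which dims xanthene dyes such as Alexa Fluor 488 according to how much is present. With a faint fluorescent stain I could miss branches, and would soften the loss by trading some iohexol for other solutes, as in OPTIClear.

But that problem needs a fluorophore. My label is an insoluble brown deposit, seen because it absorbs light, so there is no emission to lose. I'll equilibrate the washed slices in ordinary RIMS, mount them in it with spacers, and collect the stacks.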